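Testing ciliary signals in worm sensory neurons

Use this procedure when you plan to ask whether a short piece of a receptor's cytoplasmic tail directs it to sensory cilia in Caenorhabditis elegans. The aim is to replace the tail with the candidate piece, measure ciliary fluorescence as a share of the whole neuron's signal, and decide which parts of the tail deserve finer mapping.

1. Locate any basic residue just after the last transmembrane helix and keep it by default. In wild-type mouse rods, cutting it off makes tailless rhodopsin's functional motif look inactive. In worms, treat its removal as a possible confound.
2. Clone the flush truncation, truncation plus motif, a short native stub with the basic residue, and residue plus motif. The first two alone cannot distinguish an inactive motif from a faulty junction.
3. Add a small tag at the opposite terminus, so that it leaves the junction undisturbed.
4. Measure ciliary fractions beside full-length, untargeted and ER-resident references. These make partial rescue recognizable.
5. Compare alanine plus motif with basic residue plus motif to choose the backbone. Rescue by only the basic version means keep it, rescue by both means optimize spacing, and rescue by neither means restore larger tail elements.
6. Repeat key constructs and references in receptor-null animals, because wild-type delivery does not establish sufficiency.
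7. Advance a motif to finer mapping when residue plus motif delivers more than the native stub.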